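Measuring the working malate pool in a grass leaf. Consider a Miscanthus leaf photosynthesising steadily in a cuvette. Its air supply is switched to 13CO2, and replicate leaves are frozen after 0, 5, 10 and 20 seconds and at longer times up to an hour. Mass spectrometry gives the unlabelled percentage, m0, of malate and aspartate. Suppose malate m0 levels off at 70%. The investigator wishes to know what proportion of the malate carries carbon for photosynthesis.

An immediate answer of 30% would credit photosynthesis with every malate molecule that acquired label. Leaves probably hold a photosynthetic pool that labels in seconds, another pool that labels in minutes, and a nearly inert store. A plateau merges the first two and therefore sets only an upper bound.

To separate them, use aspartate, which arises from the same oxaloacetate and belongs almost wholly to the cycle. Verify that its m0 declines towards zero in one phase. Next, plot malate m0 vertically against aspartate m0 horizontally for each leaf from the first 20 seconds, and fit a straight line. Later leaves are omitted because slower pools would distort it. The active percentage is 100 minus the intercept, so an intercept of 88 would give 12%. Quote its confidence interval.

The extrapolation assumes similar labelling rates in the two active pools, and the resulting sizes lack independent confirmation. Because observations are inconsistent across laboratories, calculate both estimates from your own time course. They may lie close together, and no fixed factor converts one into the other.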